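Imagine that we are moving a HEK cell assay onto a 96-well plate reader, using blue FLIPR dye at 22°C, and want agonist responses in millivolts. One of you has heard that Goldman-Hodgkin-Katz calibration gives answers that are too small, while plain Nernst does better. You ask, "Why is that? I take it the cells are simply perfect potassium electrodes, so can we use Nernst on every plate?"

The customary approach assigns voltages to potassium steps using Goldman-Hodgkin-Katz and published permeabilities, and its weakness is that those numbers need not describe your cells. Assign too little voltage to a given brightness change and you exaggerate the dye's sensitivity, so every later response converts to too few millivolts. In some HEK cultures you lose a third to a half. Fit Nernst above 10 mM in those cultures and you land within about a tenth of the clamp answer.

Now, is your explanation right? Something like it is the best candidate: potassium largely sets the potential over that range, and the published ratios give other ions too much say. But close agreement doesn't prove that cells are perfect electrodes. Part of it might come from measurement errors cancelling. And it certainly isn't true of all cultures, since HEK293T cells can move by half of what Nernst predicts, or less.

So here is what we do for each preparation. Read baseline fluorescence, F0, in 4 mM potassium. Bring separate wells to 15, 30, 60 and 110 mM, exchanging sodium for potassium without altering dye or quencher. Read the plateau, F, at about half a minute, and subtract background from both readings. Regress ln(F/F0) on ln(K/4), including an intercept because cells stray from Nernst near rest. Call the slope |z|, the apparent charge. To convert an agonist response, multiply its ln(F/F0) by 25.4 mV and divide by |z|.

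Then look hard at that slope. You hope for a straight line around 0.6–0.7, since voltage clamp gives about 0.7. At 1 or more, your answers are quite possibly too small. Well under 0.6, they are perhaps twice too large, or worse. Either result, or a bend, sends you to an electrode.

Those benchmarks come from imaging single cells, and a plate reader won't necessarily reproduce them. For our new assay, then, we will run the Nernst fit and check it against electrical recordings from sister cultures before putting millivolts on the axis.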